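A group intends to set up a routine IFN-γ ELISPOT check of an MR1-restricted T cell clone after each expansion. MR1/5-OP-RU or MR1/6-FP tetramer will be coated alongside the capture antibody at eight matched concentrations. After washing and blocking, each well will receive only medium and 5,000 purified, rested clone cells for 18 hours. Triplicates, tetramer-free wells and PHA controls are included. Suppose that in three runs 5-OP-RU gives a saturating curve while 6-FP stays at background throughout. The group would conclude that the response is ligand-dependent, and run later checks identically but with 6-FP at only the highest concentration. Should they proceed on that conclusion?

Coating a tetramer puts more than ligand on the membrane. It also supplies MR1, streptavidin and any preparation contaminants, in a dense array that might stimulate cells nonspecifically. The 6-FP tetramer supplies the same scaffold at matched concentrations and remains at background in three runs, which argues strongly against the scaffold being sufficient.

The tetramer also competes with capture antibody for membrane sites. Heavy coating could therefore reduce spot detection and make a negative control look falsely clean. Yet the same amount of 5-OP-RU tetramer gives a plateau response, so capture remains functional at that protein load. Competition or spot crowding might influence the height of the plateau, but neither explains the difference between ligands.

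Some 5-OP-RU could escape from the coated complexes over 18 hours. T cells express MR1 themselves, so clone cells might present it to one another even without added antigen-presenting cells. Washing and the instability of free 5-OP-RU limit this route. More decisively, any response arising that way would still depend on the ligand. It would complicate a claim that only plate-bound complexes are recognized, which the group is not making.

The 6-FP ligand can compete for MR1 and inhibit activation, but it occupies separate wells containing no agonist to inhibit. Blocking agent and medium are common to all wells. Expansion can leave residual feeders and recently activated cells, which purification and resting address, while tetramer-free wells would reveal continuing spontaneous secretion. PHA shows whether a poorly responding batch can make IFN-γ at all.

Dropping seven 6-FP concentrations would lose information if ligand-independent activation appeared only at intermediate coating densities. Three complete titrations show no such behavior. If a later expansion acquired reactivity to MR1 or streptavidin, the highest concentration is where it should be most evident, and that condition is retained. The full 5-OP-RU curve also remains to reveal changes in sensitivity.

The conclusion of ligand dependence is supported, and the group should proceed with 6-FP at only the highest concentration in later checks.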